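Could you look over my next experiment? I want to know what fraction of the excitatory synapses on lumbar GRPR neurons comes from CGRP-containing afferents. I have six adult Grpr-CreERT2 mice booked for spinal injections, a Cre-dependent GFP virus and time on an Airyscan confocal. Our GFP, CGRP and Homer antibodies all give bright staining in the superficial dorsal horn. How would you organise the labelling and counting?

The natural first attempt is to count Homer puncta on GFP dendrites and see how many face CGRP boutons. On GRPR neurons, however, many excitatory synapses have barely detectable Homer, even though adjacent synapses stain brightly and Homer1 mRNA is normal. Your total would be too low, and your fraction could be wrong in either direction. Label the synapses with viral PSD95-tagRFP instead.

1. Combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl injection. Deliver this to the lumbar cord, 400 µm lateral and 300 µm deep, at 30–40 nl/min. Keep some mice as GFP-only controls.
2. Give tamoxifen four to five days later, and perfuse with 4% formaldehyde about 18 days after surgery.
3. Stain 60 µm sections for GFP and CGRP, leaving red free for tagRFP. Add Homer to a few.
4. Take Airyscan stacks with a 63×/1.4 objective at 0.3–0.5 µm steps.
5. Hide CGRP and mark red puncta within green spines and shafts, using only dendrites that express both constructs. In dense tangles, choose one punctum per 3 µm grid square by a fixed rule. Collect at least 100 per region, from several regions and sections per mouse.
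6. Reveal CGRP and divide the apposed puncta by all those sampled. If you sampled only within the CGRP plexus, report the fraction for that zone, or multiply it by the share of the cells' puncta lying there.

Expect a red punctum in most spines. Score how many red puncta lack Homer to see what your antibody would have missed. A dendrite with Homer but no red probably missed that virus.

Extra PSD95 can change synapse size and number, and the tag is not proven to reveal every synapse. Check that puncta face glutamatergic boutons, and compare spine density with your controls.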